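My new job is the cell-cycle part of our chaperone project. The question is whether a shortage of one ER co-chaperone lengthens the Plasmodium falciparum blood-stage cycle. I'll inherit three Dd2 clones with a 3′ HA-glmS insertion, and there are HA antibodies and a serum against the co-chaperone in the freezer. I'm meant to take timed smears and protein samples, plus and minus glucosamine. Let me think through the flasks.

First, will I actually create a shortage? A fading HA band would only show less protein than the clone began with. In 3D7 trophozoites, tagging pfut this way pushes protein above twice normal, and knockdown brings it only modestly below normal. That doesn't establish a rise for my gene in Dd2, but it is reason to look.

So plain Dd2 gets two flasks, just like each clone, one with 5 mM glucosamine and one without. That makes eight. The serum is the reagent that matters, as it sees the protein in all of them. Around 120 hours, I'll match stages by smear, blot and scale to tubulin.

I'll tabulate each clone's starting level relative to Dd2 and the proportion surviving treatment. Multiplying them gives what is left on the Dd2 scale.

Smears must continue through cycle three, since the first may show nothing. They'll also reveal whether untreated clones already lag, or glucosamine slows Dd2.

I'll link a delay to shortage only if protein drops clearly below Dd2's. If it doesn't, I'll request a conditional deletion.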